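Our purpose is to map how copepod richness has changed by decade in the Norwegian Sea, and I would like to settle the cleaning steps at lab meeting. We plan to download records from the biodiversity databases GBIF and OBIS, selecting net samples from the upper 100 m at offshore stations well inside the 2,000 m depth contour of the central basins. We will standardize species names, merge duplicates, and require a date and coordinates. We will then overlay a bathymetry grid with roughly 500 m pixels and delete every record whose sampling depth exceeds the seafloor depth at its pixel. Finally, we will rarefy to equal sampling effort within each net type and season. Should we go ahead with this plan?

The bathymetry filter is the step most capable of discarding good data. A 500 m pixel gives one depth for a patch of seabed, so on a steep slope or in a fjord a valid deep sample can appear to lie below the bottom. Here, however, the deepest sample is at 100 m and the seafloor is deeper than 2,000 m. The grid would have to be wrong by more than 1,900 m to delete a correctly located record, which is far beyond any plausible gridding error in these basins.

Position errors could matter more in older records, and that would bias a comparison between decades. Rounding to a tenth of a degree moves a station by about 6 km at most, and celestial navigation typically adds a few kilometres. A station well inside the contour remains over deep water after such a shift. The filter should therefore remove almost nothing from any decade, leaving it little opportunity to create a trend.

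Changes in sampling are another possible source of false trends. More tows find more rare species, finer nets retain smaller copepods, and seasonal migration moves animals such as Calanus out of the surface layer in winter. Rarefying within each net type and season addresses these effects by comparing like with like at equal effort. Sparse decades will give less precise estimates, but that limits the detail of the map without invalidating the method.

Combining the databases could also inflate the counts, since GBIF and OBIS share many datasets and one species may appear under several names. Synonyms would add false species, while repeated records would exaggerate effort. Standardizing names before merging duplicates allows those copies to be matched, and both steps come before rarefaction, so the order is right.

None of these concerns is likely to distort the comparison for the stations and depths selected, and the depth filter in particular is almost certainly harmless. Go ahead with the plan as written.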